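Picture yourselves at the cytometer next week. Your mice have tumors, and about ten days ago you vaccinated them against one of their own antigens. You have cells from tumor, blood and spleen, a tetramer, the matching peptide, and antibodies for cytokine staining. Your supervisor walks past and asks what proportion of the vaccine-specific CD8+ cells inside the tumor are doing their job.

Show your supervisor the tetramer and IFN-γ counts next to each other, and answer the question about function with different measurements. You will want to divide producers by binders. But what does it take to be a binder? A cell needs enough receptors, gripping tightly enough, to hold the reagent through washing. To be a producer, it need only manage a trickle of cytokine after five hours soaking in peptide. A struggling tumor cell can fail the first test and pass the second, so your fraction flatters it.

Instead, split each sample, subtract backgrounds, and take tetramer over IFN-γ. Is blood around one and tumor lower? Then suspect your tetramer is overlooking cells.

Now, where does the damage show? Dilute the peptide in tenfold steps and scale each curve to its own top-dose plateau. Low-avidity cells drop out sooner. Then ask whether tumor responders have dimmer IFN-γ, less TNF-α and less surface CD107a than splenic ones.

We don't know how widely this holds, and long-exhausted cells may go the opposite way, so always run both assays.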